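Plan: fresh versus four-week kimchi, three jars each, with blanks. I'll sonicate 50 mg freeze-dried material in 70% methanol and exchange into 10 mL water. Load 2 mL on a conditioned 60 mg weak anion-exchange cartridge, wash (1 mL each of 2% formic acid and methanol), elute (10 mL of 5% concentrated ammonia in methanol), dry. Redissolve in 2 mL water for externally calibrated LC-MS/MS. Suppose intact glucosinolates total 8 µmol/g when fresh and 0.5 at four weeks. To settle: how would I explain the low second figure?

I'm looking at a fall of about 94%, so I first ask whether the cartridge could produce that. A loss common to both samples would leave their ratio unchanged. Recovery would have to be sixteen times worse for the aged kimchi.

Glucosinolates carry a sulfate that stays charged in formic acid, so they remain on the protonated sorbent through both washes. Ammonia neutralizes the sorbent, and 10 mL is generous for a 60 mg bed. Aged kimchi contains more lactic acid, but that competes weakly, the load represents only 10 mg of dry material, and salt is similar at both ages. Brief exposure to ammonia and gentle drying might cost some of the more fragile indole compounds, but would do so in both sets. I can't get a sixteenfold difference from that.

Could the compounds simply have moved into the brine? If I drained the cabbage before drying, leaching would contribute, although simple partitioning into a modest volume of juice would hardly remove 94%. If I homogenized solids and juice together, it wouldn't count at all.

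I would explain the 0.5 µmol/g as real breakdown during fermentation and storage. Cutting, salting and acidification damage cells and bring glucosinolates into contact with plant myrosinase, with a possible contribution from microbes. The products include isothiocyanates, nitriles and indole derivatives such as ascorbigen, which an intact-glucosinolate method does not count. About 6% remains intact, though these measurements cannot divide the loss between plant and microbial activity.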